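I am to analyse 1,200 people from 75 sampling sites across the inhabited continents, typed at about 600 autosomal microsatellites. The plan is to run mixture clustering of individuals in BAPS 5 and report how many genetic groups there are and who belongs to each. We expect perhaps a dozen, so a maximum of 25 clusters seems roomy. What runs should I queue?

Queuing only K = 25 won't do. On worldwide human microsatellite data this large, BAPS 5 misses better-scoring partitions at a modest ceiling, and I could lose about half the clusters even with an answer well below 25.

So I'll cluster the 75 sites as whole units first, ten times at K = 30, and write down the best log marginal likelihood (logML). Any grouping of sites is also a grouping of people. With the same people, loci and model, the default uniform prior, and a ceiling that allows that many clusters, a lower individual-level score means the search has missed the optimum.

The site partition isn't my final answer, since moving individuals can improve it. If our installation accepts a starting partition, I'll start the individual search from it at K = 30. Otherwise I'll raise K into the high hundreds, past 600 if necessary. New clusters turn up before the score catches up, so logML is the column to watch. I'll report the best individual partition once it matches or beats the site score.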